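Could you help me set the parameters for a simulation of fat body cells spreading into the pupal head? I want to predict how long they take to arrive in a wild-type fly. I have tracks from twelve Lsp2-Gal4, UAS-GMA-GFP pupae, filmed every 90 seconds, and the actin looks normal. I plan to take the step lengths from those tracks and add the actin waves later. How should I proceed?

Replace the speed input first, because arrival times will inherit its error. GMA-GFP changes these cells' speed, apparently lowering it, even though it is an established marker and the actin looks fine. Utrophin-GFP slows them too.

Use LifeAct-GFP for the waves, as it does not significantly affect speed with your driver. Film nuclear mCherry pupae with and without it, keeping age, region and interval identical. Take wild-type step lengths from the mCherry-only animals. Before adding LifeAct wave data, check that the two groups' speeds agree closely, since a small effect remains possible.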